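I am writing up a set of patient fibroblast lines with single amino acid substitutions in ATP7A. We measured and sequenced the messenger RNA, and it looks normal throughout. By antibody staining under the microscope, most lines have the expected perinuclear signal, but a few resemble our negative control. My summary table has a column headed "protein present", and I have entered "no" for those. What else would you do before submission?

Change those entries to "unresolved" and immunoblot the lines. At native levels, ATP7A needs to gather in one compartment to stand out from background, so your microscope can miss a full complement of scattered protein. Given the normal transcripts, failure to stay in the Golgi is the better provisional explanation, although the evidence for that ranking is limited.

Load equal amounts of total lysate beside healthy and ATP7A-deleted controls. Where the band is normal, enter "present, not concentrated in the Golgi". Reserve "reduced, possibly unstable" for lines whose band is faint or absent.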